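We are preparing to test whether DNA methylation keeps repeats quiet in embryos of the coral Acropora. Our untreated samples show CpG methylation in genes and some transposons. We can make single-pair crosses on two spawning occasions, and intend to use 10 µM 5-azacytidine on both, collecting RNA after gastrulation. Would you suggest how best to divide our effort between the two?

Spend the first spawning choosing the compound. In another cnidarian, Nematostella, 5-azacytidine, decitabine and zebularine are very toxic and only modestly effective, whereas GSK-3484862 lowers methylation roughly sixfold without obvious defects. That makes it a promising candidate, but even relatives respond differently, so your coral needs its own check.

Give siblings from at least three crosses 5 µM GSK-3484862, your intended drug, zebularine (10, 25, 50 and 100 µM), or matched solvent. Follow division, gastrulation, survival and larval form. Then quantify global CpG methylation using shallow enzymatic methyl sequencing with conversion controls. Do not skip this, since badly damaged embryos may have lost none.

For the second spawning, use the lowest dose that consistently demethylates and leaves gastrulation and the body plan intact, even if the loss is small. From the mean paired loss d and the standard deviation s of the paired differences, calculate 8(s/d)² + 2 crosses for about 80% power.

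Verify the loss again, analyze intergenic repeats separately, and check that responding copies were originally methylated. A causal claim will also need evidence such as genetic disruption.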